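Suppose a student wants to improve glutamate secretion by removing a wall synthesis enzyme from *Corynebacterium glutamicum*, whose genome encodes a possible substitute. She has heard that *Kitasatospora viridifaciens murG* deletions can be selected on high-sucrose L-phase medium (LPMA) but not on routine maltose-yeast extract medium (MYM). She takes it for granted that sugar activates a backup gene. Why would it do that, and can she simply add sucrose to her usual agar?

Divide one knockout transformation between the usual agar and complete LPMA, with its horse serum, and do the same for a dispensable control gene. Added sucrose alone might not reproduce the benefit.

The effect she has heard about is real. MYM selection misses the *murG* mutant, yet once recovered on LPMA it develops and sporulates normally on MYM. It can build a wall because the enzyme MglA substitutes for MurG. Her explanation for the medium's role, however, is a hypothesis. High osmolarity could induce *mglA*, but LPMA could instead keep delicate cells alive long enough to gain a compensating mutation. Nor does success in *Kitasatospora* guarantee success in *Corynebacterium*. It does show that routine plates alone can make a removable enzyme seem indispensable.

She should keep LPMA candidates on that medium until sensitive PCR shows no intact gene, then calculate confirmed deletions per colony screened for each medium. She should build the strain on whichever gives deletions, transfer it to production medium, and measure glutamate secretion against the parent.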